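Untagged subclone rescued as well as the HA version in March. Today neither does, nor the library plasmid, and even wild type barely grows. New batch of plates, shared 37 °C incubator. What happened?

My best bet is that the incubator is running hot, with the new plates a close second. Wild type is failing too, so this points to the growth conditions and gives you no reason yet to doubt the March rescue. Assuming this is budding yeast, 37 °C is near enough to the limit that an extra two or three degrees can cripple wild type and wipe out suppression. Someone may have changed the setting, or your shelf may be a hot spot. Put a trusted thermometer in a flask of water where the plates sat, and read it after a few hours and again in the morning.

The plates could have a missing supplement, the wrong dropout mix, the wrong nitrogen base (such as one without ammonium sulfate), or overcooked ingredients. Check the recipe and bottles against the strain's auxotrophies, and remake them if in doubt. Also confirm that the wild type carries empty vector if these are selective plates.

To separate the causes in one go, spot wild type with vector, mutant with vector, and the three rescued strains on the new plates and on an old or borrowed batch. Put one set at 25 °C, one in the shared incubator, and one at a verified 37 °C elsewhere, including YPD in each. In two or three days you should know. Failure on all media only in the shared incubator means temperature, whereas failure on the new batch in both warm incubators means plates, even if they support growth at 25 °C.

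If wild type is poor everywhere, or recovers while the rescue doesn't, go back to the freezer stocks and retransform, since cells from old plates often perform badly under heat stress. For the repeat, use fresh cultures, bag the plates loosely against drying, and run 34, 35.5 and 37 °C if you can, because the incubator could also have been running cool in March.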